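A control that acts like the treatment conceals the treatment's effect. An antiviral coating, for example, can look useless beside bare stainless steel, because during long wet contact the steel itself sharply reduces recovery of some viruses. Inert plastic reveals what both surfaces are doing. Any baseline that is itself an exposure carries this risk.

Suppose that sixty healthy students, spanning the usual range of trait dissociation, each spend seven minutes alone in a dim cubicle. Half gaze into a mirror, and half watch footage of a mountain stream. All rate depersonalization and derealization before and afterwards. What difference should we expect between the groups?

Here too the only baseline is an exposure, and whatever it adds will be subtracted from the effect. The mirror corresponds to the coating and the footage to the steel, so expect a misleadingly small gap that makes the induction look feeble.

Passively watching nature video alone in dim light raises depersonalization and derealization in people with average or high trait dissociation. Have controls read a neutral factual article instead, for the same seven minutes in the same cubicle. On limited evidence, their ratings should change little. Unlike the plastic, however, reading is only partly inert, since it still raises absorption. Score absorption separately, and check the readers' own change from baseline.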